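Complementation is meant to prove that a missing gene explains a bacterial mutant's defect: you return the gene and switch it on, often with a sugar. But in sugar-metabolism mutants, the sugar alone can restore susceptibility to bacterial viruses. Galactose probably does so by bypassing the blocked step.

Now take yeast with faulty sphingolipid synthesis, where the membrane-binding protein α-synuclein collects in spots while soluble proteins don't. That looks specific until you anchor ordinary green fluorescent protein to the membrane, and it forms spots too. Both experiments change more than the thing being tested.

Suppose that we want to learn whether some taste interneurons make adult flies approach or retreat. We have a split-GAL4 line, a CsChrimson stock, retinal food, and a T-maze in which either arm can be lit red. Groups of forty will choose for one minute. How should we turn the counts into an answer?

Again the intervention arrives in a package, and unless we test the packaging, its effects pass for specific ones. Light is our inducing sugar, and we need the counterpart of the anchored protein: flies with everything except targeted expression. Otherwise, any liking for light makes neutral neurons seem attractive and aversive ones neutral.

In quadrant arenas, empty split-GAL4 controls can favour red light when empty conventional GAL4 controls don't. That is unexplained and thinly documented, so for our maze it is a suspicion to test. Cross both empty hemidrivers to the same CsChrimson stock, match retinal, rearing and illumination, and alternate genotypes. Score each group as lit minus dark over total, then subtract the control mean. If controls favour the light, an evenly divided experimental line indicates relative avoidance.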